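A broth growth test is meant to show whether a bacterial mutant can manage with the enzymes it has left. One Bordetella mutant, retaining a single oxidase, fails when inoculated from blood agar but succeeds after passage on solidified broth. The reason is unknown.

Repeating dim flashes in darkness is meant to show whether a retinal recording is stable. However, light presented in between probably loosens a suppression of weak responses, so later readings can run high and conceal decline. These cases have no known common mechanism, but in both the preparation's earlier experience enters the result.

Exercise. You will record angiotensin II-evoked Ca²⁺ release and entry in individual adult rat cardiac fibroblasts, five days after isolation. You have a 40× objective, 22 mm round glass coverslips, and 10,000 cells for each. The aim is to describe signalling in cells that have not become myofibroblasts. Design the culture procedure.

Solution. Nothing yet fixes how the cells will live while awaiting measurement. Such intervals can set a lasting state, as the agar and the light do above. Here, covering the glass would leave only about 25 cells/mm². Mouse cardiac fibroblasts grown sparsely become myofibroblast-like, with reduced release and little or no entry, for reasons not established. Rat cells may do likewise, in which case you would underestimate their signalling. That remains a suspicion until checked.

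Begin with the mouse working target of more than 300 cells/mm². Pre-plate for 24 hours, then divide one suspension between fully covered coverslips and coverslips receiving 10,000 cells in a 10 µL drop, at most 6 mm wide. Top up after one to two humidified hours. On day five, image both sets together and stain spares for α-smooth muscle actin. If rats share the effect, the dense patches should show less staining and stronger responses, and you should adopt drop seeding.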